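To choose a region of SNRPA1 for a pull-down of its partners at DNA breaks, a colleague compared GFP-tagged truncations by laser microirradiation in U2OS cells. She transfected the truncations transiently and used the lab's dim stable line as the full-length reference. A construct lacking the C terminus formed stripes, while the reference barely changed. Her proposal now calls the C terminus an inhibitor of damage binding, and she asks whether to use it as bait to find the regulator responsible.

The pull-down should wait, because the comparison does not yet show an inhibitory region. Until sites saturate, a stripe scales roughly with site abundance × affinity × free fraction. The proposal assigns the difference to affinity, although the free fraction could have changed in two ways. Transient expression can create a surplus, and a truncation may fail to join the splicing machinery. Meanwhile, the scarce full-length fusion may be almost fully occupied.

The decisive repair is to transfect full-length SNRPA1 as well, record brightness before damage, and compare equally bright nuclei. At about two to four times the level of a low stable line, the intact protein can itself give a quick, short-lived stripe. Any published reference needs the same check on expression.

Next, examine both constructs at low expression after vehicle, 50 μM DRB or 100 nM spliceostatin A. These drugs can free the protein by stopping transcription and splicing, respectively. Treat for about an hour, as day-long exposure can deplete repair factors.

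Use one laser dose and acquire immediately. From background-subtracted intensities, obtain R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Judge rises above one and dips below it against undamaged regions, and confirm that GFP alone does not accumulate.

Then photobleach undamaged nuclei. If the truncation is more mobile, and the drugs both mobilize the intact protein and close the recruitment gap, availability explains the result without a regulator of damage binding. If a drug raises mobility but lowers recruitment, consider transcription-dependent sites. This check matters because the availability model is inferred from expression and drug effects alone.

The C terminus becomes reasonable bait if the difference survives at matched brightness and similar mobility. Even then, she should confirm that endogenous SNRPA1 reaches damage, and test any U2 partners individually, since SF3A3 actually moves out of tracks.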